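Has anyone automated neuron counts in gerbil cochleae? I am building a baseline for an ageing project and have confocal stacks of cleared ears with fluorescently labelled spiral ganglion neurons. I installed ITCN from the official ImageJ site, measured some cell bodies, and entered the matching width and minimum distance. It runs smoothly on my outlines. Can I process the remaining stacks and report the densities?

Switch versions first. Your download reportedly has no threshold field and runs at 0.0, probably accepting weak peaks as neurons despite correct size settings. Install UC Santa Barbara's ITCN and start at 0.1.

In guinea pigs, expect counts at 0.0 to be about 1.6 times manual counts, so multiplying by 0.63 gives a rough whole-cochlea estimate. That factor has little evidence behind it, and gerbils need their own. Have identical areas from every turn counted blind by hand, then multiply your counts by the manual total divided by the automated total.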